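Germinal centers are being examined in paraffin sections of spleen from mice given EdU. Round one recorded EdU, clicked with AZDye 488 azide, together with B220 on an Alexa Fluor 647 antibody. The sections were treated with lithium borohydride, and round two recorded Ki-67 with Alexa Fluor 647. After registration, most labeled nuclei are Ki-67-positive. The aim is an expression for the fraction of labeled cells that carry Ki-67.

Ki-67 was read in far red, well away from the EdU dye. In any channel, measured intensity equals new stain plus background plus whatever survived bleaching. Clicked AZDye 488 survives borohydride, so that last term would create false positives for a later green marker. Here, far red previously held only a bleachable surface-marker antibody, and EdU contributes essentially nothing to it. Nuclear intensity minus background therefore reflects Ki-67. Threshold it as usual and calculate the fraction as double-positive nuclei divided by all EdU-positive nuclei. The high overlap can be reported as measured.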